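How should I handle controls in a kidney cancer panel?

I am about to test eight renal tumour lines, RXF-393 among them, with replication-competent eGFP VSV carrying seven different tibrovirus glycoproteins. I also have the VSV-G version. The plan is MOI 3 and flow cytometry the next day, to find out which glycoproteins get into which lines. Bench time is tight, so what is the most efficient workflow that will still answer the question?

Best answer: Most people would run VSV-G first, abandon the lines that stay dark, and normalise the rest to it. That would cost you RXF-393. It resists VSV-G, but Bivens Arm and Beatrice Hill virus glycoproteins infect it efficiently on the identical core. The cells therefore support the reporter, and the obstacle is VSV-G-mediated entry, although the host feature behind it is unsettled.

Do all 64 combinations from the outset, plus uninfected wells. Trying just a couple of alternatives on dark lines is a false economy, since RXF-393 resists at least one tibrovirus glycoprotein too.

For any VSV-G-negative line, run all eight viruses at MOI 3 beside a susceptible reference line, with background wells, and read at 24 and 72 hours to catch late signal. If VSV-G works only in the reference and something else is strong in your line, the line stays. If everything is faint, call it unresolved.

Finally, leave out the normalisation, which blows up wherever VSV-G is poor. Plot percent eGFP-positive cells for each of the eight envelopes, side by side.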